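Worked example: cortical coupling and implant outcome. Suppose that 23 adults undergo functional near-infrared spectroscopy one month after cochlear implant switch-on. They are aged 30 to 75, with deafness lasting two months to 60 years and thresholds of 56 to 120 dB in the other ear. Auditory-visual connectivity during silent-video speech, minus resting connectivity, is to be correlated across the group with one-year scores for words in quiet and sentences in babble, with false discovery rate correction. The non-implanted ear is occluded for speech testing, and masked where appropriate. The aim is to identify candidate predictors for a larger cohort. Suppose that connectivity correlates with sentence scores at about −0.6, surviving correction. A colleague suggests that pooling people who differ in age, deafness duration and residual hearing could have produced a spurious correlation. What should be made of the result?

I first ask what pooling would have to do to manufacture this result. Age, deafness duration or residual hearing would need to track both connectivity and sentence scores. For one variable to explain a correlation of −0.6 entirely, its two correlations must multiply to that value, meaning about 0.77 in magnitude each. These characteristics usually predict implant outcome only modestly. Even correlations of 0.4 on both sides would leave a partial correlation of about −0.52. Together they could explain more, but probably not all of it.

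I also see direct routes being limited by the design. Occluding and masking the other ear keeps residual hearing from simply inflating scores, while subtracting resting connectivity reduces stable differences between people. And if long deafness alters cortical coupling, which in turn tracks outcome, coupling is still a real predictor. Whether it adds anything to the clinical history is a question for the larger cohort.

My other concern is precision. With 23 people, the 95 percent interval is roughly −0.25 to −0.8, and an association selected for significance tends to be overestimated. That affects how I would size the next study, but it does not disqualify the candidate.

I would take the result as it stands: greater task-related auditory-visual connectivity at one month is associated with poorer sentence recognition at one year, and is worth carrying forward. The mixed sample is no good reason to call it spurious. I would power the larger cohort for a somewhat weaker correlation and include those three variables to test added predictive value.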